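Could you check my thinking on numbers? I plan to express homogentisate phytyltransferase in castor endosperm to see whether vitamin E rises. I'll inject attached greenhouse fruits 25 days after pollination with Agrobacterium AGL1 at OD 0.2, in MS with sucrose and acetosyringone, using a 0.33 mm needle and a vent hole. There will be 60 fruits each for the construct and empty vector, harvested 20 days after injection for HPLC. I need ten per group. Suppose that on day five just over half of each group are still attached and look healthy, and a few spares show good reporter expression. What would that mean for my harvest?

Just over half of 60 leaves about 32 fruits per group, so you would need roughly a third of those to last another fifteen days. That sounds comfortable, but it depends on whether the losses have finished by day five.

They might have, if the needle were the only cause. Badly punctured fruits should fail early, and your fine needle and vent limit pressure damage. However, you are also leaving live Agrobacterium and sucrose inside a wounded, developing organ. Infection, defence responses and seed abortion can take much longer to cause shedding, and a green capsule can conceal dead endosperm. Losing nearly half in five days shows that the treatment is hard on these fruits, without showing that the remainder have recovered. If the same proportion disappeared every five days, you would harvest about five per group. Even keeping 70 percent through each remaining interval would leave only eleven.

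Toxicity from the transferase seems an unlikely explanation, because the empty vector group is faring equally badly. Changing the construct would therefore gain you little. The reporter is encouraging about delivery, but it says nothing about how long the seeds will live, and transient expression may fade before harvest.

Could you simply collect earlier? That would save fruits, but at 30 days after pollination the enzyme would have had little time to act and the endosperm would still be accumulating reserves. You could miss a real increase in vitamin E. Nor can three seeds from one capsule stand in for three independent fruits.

Would an older seed withstand the injection better? At 25 days you are wounding very immature endosperm, and extra fruits help only if a useful fraction can finish developing. How much age matters has to be learned by growing injected fruits to harvest, and can't be reasoned out. Experimental results indicate that castor injected at 20 to 30 days almost always aborts within 20 days, however promising it looks on day five. At about 40 days, roughly half or slightly fewer survive, while much older seeds have little oil synthesis left to influence.

Your likely harvest is therefore close to zero in both groups. Move the injection to about 40 days after pollination and keep the twenty-day interval. Sixty fruits should then give around two dozen survivors per group, enough if about half express the construct. As this rests on a small body of work, follow a few fruits injected at 35, 40 and 45 days right through to harvest to check the timing in your greenhouse.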